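Leave uracil out of the culture medium, and a certain weakened Toxoplasma strain stops growing. You might call the parasite incapable of replication. Yet in mice with defective immunity it slowly multiplies, without reverting, probably because the animal provides just enough uracil.

Now take a retina bathed in drugs meant to block all rod and cone signals. Some output cells still respond to light, and you're tempted to announce another pathway. Probably, though, one receptor in the ordinary pathway is only partly blocked. In each case, we have called something zero without establishing that it is.

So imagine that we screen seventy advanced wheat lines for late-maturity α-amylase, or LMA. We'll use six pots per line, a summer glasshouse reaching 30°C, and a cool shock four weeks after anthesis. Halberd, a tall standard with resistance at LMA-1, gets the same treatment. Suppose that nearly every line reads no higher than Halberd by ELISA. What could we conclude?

We'd be trusting Halberd's allele as the physiologist trusts the drugs. And like the parasite, Halberd got its reputation under different conditions, without a shock. Warmth alone suppresses LMA in semi-dwarfs, but warmth followed by a shock can amplify it, even in tall resistant standards. Nobody has established why. So our lines might simply match a positive control, and we couldn't declare them resistant.

Not every lab sees this, so check by growing your controls both shocked and unshocked, with replicates. Build the cutoff on shocked Hartog and Janz, which normally stay low, and leave Halberd out. In each run, require those two to remain near their unshocked readings, with shocked susceptible controls well above them. And because summer shocks can reshuffle rankings, retest lines that fail only in summer without a shock, at 22–23°C by day and 15°C by night.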